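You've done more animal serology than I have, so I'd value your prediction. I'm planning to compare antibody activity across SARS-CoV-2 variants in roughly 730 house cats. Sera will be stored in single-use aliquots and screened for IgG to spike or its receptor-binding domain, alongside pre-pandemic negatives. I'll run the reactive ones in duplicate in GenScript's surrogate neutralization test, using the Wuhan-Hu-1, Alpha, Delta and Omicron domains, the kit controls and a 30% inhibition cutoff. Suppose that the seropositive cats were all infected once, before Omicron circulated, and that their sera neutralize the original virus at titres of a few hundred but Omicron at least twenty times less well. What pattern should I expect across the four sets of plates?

The first thing I'd weigh is whether blocking ACE2 binding on a plate reflects blocking cell entry. The kit misses antibodies that neutralize by other routes and can overcall weak sera. However, much of the neutralizing activity after infection targets the receptor-binding domain, where Omicron carries many escape mutations. To hide a twentyfold loss, your sera would need abundant cross-reactive antibodies that block binding without neutralizing, which is unlikely after one infection.

The other consideration is range. Serum ends up at about 1:20 in the assay, so titres of a few hundred should inhibit strongly, while Omicron titres of roughly 10 to 15 or less fall around or below detection. The two scales don't convert exactly, so expect some borderline results.

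I'd predict that nearly all these sera will be positive against Wuhan-Hu-1, at roughly 70 to 95% inhibition, with Alpha and Delta similar or modestly lower, depending partly on the infecting variant. Omicron should be clearly lowest, with most sera below 30% and a minority of the strongest just above it. Saturation will compress differences among the first three, so titrate the sera if you want fold changes or a ranking.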